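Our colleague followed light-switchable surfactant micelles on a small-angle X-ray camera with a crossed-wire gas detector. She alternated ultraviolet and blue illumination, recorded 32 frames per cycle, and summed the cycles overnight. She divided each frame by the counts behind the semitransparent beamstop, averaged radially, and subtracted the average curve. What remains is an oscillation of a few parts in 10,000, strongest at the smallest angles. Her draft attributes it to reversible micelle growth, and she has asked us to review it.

The data do not yet establish growth. A multiwire detector can have its own response variation in step with the frames, potentially as large as this signal. Summing cycles preserves it, and subtracting the average removes only what is static. In a bright spot it imitates changing transmission, and it spreads along the wires into the low-Q data. Her normalization then imposes the spot's variation on every Q.

The essential changes are to undo that division and subtract a cycled blank. She should proceed as follows.

1. Examine the image and reduce stray beam around the stop.
2. Record solvent with identical lamp switching, trigger, frames, geometry and beamstop, to comparable statistics.
3. Compare the spot's oscillation with the expected transmission change. Switching isomers leaves the elemental composition unchanged, so X-ray absorption should barely move.
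4. Put both runs on one scale and form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each, where the brackets average over the 32 frames k.
5. Compute C = (2/32)ΣZ cos(2πk/32) and S = (2/32)ΣZ sin(2πk/32). Retain both, since micelles and electronics need not share a phase. Add harmonics only if the residuals demand them.
6. Plot atan2(S,C) for bright pixels. Regular row-to-row steps point to the detector. Also compare radial averages from rows through the spot and rows clear of it, which should agree for an isotropic solution.
7. Subtract the solvent's C and S from the micelles' at every Q. This presumes that the detector behaved alike in both runs.
8. Separately fit the uncorrected Z with a growth model plus a smooth background varying in Q and time. Report any disagreement with step 7 as systematic uncertainty.

Evidence for this effect comes from one neutron detector, so her blank must establish its size and sign here. If it proves negligible beside the signal, she can omit the subtraction.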